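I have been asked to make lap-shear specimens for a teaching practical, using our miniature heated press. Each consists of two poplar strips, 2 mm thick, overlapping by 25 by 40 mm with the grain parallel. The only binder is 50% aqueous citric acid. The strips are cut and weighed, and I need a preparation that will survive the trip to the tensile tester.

My instinct is to wet both strips, but two acid-coated faces tend to separate. The acid esterifies the wood's own polymers, so I need close wood contact. I will coat one strip and leave its partner bare.

At 134 g/m², my 0.001 m² overlap takes 0.134 g of solution. I will dry for six hours at 60 °C, then press at 180 °C in stages peaking at 3 MPa.

Why double coating fails is unsettled, and these settings come from panels, so I will pull some spare specimens before class.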